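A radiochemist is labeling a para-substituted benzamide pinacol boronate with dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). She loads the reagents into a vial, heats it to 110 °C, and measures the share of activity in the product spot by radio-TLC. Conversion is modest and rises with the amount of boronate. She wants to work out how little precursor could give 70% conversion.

The usual approach reads the answer off the loading curve, but that curve also depends on mixing order and can overstate the requirement.

Conversion is product activity divided by total activity. Making product requires both fluoride and the aryl group to reach copper. Suppose a copper–fluoride complex accepts the aryl group more readily. Heating everything together gives that complex no head start, and extra boronate partly compensates. It follows that fluoride should meet copper first. This mechanism is unproven, but the change can roughly double conversion at low loading.

Dissolve fluoride, dried with little base, in 200 µL n-butanol. Add 7 µmol copper complex in 100 µL DMA and **stir for 5 minutes at room temperature before adding boronate** (7 µmol in 300 µL DMA). Heat at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.

Evidence across substrates is thin, so run replicates with and without the pre-stir. Then rebuild the curve with it in place, lowering boronate and copper together while conversion exceeds 70%.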